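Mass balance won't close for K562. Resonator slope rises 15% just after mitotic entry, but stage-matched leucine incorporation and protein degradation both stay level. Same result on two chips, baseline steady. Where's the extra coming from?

Most likely it's solutes taken up during mitotic swelling, which leucine labelling can't see. Integrate the excess first, since a 15% slope rise over 20 minutes is only about 0.1 to 0.2% of cell mass.

- Ions and small metabolites could cover that, although water alone couldn't. Try about 10 µM EIPA from one to four hours before mitosis, and confirm that swelling falls while G2 growth and leucine incorporation hold. If the excess goes, call it swelling-associated, since the solutes remain unidentified, and use the inhibited slope in your balance. A solute gain should also reverse at mitotic exit.
- Reduced export or increased non-protein synthesis would leave a lasting gain. If yours persists, check secretion and glucose carbon incorporation.
- Swelling and stiffening can bias peak fitting on both chips. Repeat at another flow rate, which shouldn't change real mass.

Check your leucine error bars too, because that assay can easily miss 15%, especially if the pulse outlasts the rise.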